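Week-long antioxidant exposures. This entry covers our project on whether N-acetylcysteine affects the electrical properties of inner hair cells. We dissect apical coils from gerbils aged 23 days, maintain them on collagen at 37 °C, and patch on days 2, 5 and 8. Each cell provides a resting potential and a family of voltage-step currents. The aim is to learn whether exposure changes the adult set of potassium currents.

1. Bring free calcium in the culture medium to about 40 µM with roughly 2.2 mM HEDTA, checking each formulation. This endolymph-like level increases resting transducer current and helps maintain BK channels. In standard DMEM/F12, cells are still patchable on day 8, but fast BK current is gone around day 5 and the immature rectifier I_K1 grows to about 100 pA by day 8.
2. Include freshly dissected coils and vehicle cultures for every recording day. Vehicle alone cannot reveal regression shared by both groups.
3. Read BK near −25 mV, 0.7–1 ms into a step from −84 mV. Late current misleads because a large delayed rectifier persists.
4. Test for I_K1 by stepping negative from −64 mV and looking for inward current that activates. Keep very negative voltages out of the leak fit, since they contain real current.
5. Never certify maturity from resting potential, which can barely move as the channels change.
6. Log control amplitudes for each batch, because the timings above have limited support.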